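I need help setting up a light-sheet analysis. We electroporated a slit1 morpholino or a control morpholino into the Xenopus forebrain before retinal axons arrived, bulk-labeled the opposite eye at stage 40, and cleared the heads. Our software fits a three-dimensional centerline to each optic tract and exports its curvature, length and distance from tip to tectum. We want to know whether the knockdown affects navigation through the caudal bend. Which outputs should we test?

Add a width measurement and make it your primary test for stalling. A centerline follows whatever axons continue, so all three outputs can stay normal when much of the bundle stops at the bend.

Orient every volume to a common lateral view. From control brains, settle the landmarks for the bend, the segmentation rule and the end of the search region. With identities hidden, take widths perpendicular to the centerline in that view, and compute the largest width past the bend divided by the width at the bend.

Do this for all well-labeled specimens, even those with axons in the tectum. Assign zero when axons reach the bend and none continue, and list those falling short of it separately. Compare knockdowns with control siblings, expecting control values around 1.

Then examine the raw slices for endings at the bend and for splaying, which distorts either width. Retain the centerlines to catch wrong turns. The ratio does not count axons, and support for it comes from one choice point, so confirm that your cleared controls give consistent values.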